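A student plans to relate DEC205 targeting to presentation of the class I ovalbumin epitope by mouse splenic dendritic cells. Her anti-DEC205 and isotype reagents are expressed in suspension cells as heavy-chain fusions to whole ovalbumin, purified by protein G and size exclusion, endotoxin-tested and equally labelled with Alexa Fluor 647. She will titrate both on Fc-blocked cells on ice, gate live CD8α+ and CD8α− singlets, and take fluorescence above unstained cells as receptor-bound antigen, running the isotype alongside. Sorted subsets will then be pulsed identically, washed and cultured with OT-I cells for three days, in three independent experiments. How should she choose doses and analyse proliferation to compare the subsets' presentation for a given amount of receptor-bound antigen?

The comparison is constrained by how little DEC205 most CD8α− cells carry. Receptor binding plateaus once the available sites fill, whereas nonspecific binding keeps rising with concentration. Fluorescence above unstained cells includes both. If the dose is raised until CD8α− cells are as bright as CD8α+ cells, the apparent match could pair mostly nonspecific material on one subset with mostly receptor-bound antigen on the other. Weak proliferation would then look like poor processing when little antigen had entered through DEC205. The size of this risk is uncertain, but running the isotype only removes it if those values enter the calculation.

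Other concerns are better covered. Fc blocking limits Fc receptor capture, size exclusion removes aggregates and free ovalbumin, and endotoxin testing guards against unintended activation. Any binding through the ovalbumin portion should be shared by the equally labelled isotype fusion. Pulsing on ice and washing largely prevent fluid-phase uptake.

The readout has its own ceiling, however. OT-I cells are sensitive enough that nearly all may divide at generous doses, hiding a real difference, so the informative doses lie on the rising part of the response.

She should use roughly threefold dilutions from undetectable binding to receptor saturation, and define receptor-bound antigen as anti-DEC205 fluorescence minus isotype fluorescence at the same concentration in the same subset, using linear-scale means. With dendritic cell and OT-I numbers fixed, she should plot the fraction of OT-I precursors that divided against this corrected signal, excluding doses at which the isotype also drives appreciable division. The subsets should be compared only where their corrected binding overlaps, probably at low doses for CD8α+ cells and nearer saturation for CD8α− cells, estimating the shift between curves within each of the three experiments. If no measurable overlap exists, the data cannot separate presentation efficiency from receptor abundance.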